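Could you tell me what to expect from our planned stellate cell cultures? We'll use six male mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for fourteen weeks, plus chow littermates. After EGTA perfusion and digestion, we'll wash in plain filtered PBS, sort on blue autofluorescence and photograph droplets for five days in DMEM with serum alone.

You are relying on the starting material being unchanged in everything except what you study. Yet illness can admit bacteria to an organ, and filtering solutions does nothing about those. Here the liver itself is the likely carrier, probably seeded from the gut. Your chow wells should stay clean, while every diet preparation could be contaminated before the photographs are finished.

Expect plenty of droplets, too, despite the fibrosis. Roughly a third of gradient-enriched cells are enlarged, fragile and droplet-rich, with green autofluorescence. They appear to be stellate cells, and a blue gate may mix them with quiescent ones.

Set an additional green gate against chow. To protect the cultures, leave only the EGTA perfusion free of antibiotics. Give all subsequent buffers penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL, and continue antibiotics in both groups' medium.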